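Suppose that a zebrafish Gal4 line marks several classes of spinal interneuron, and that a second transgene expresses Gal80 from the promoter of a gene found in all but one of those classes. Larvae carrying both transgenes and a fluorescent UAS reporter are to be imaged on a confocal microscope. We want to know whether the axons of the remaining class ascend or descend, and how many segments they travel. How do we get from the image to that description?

Start with what makes a cell fluorescent. Let P be the classes labeled by the parent Gal4 line, and let R be those in which Gal80 fully suppresses the reporter. The labeled classes are L = P − R, where the minus sign means removing members from a set.

The design describes a different set. If G contains the classes that express the gene whose promoter drives Gal80, the target is T = P − G. Crediting every axon to the target assumes that L = T, which requires every parent class in G to belong to R.

That condition is not guaranteed. In the adult Drosophila brain, there is a clock driver with which cry-GAL80 leaves some CRY-positive groups labeled while another CRY-positive cell goes unlabeled. This establishes nothing about your fish, but it shows that R must be measured one class at a time. The procedure follows.

1. Write down all of P, and treat each member as a possible source of axons.
2. Image about ten larvae with Gal80 and ten without, at the same age and settings.
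3. Use the same bright, non-stochastic reporter throughout. A cell left dark by chance would otherwise be wrongly placed in R.
4. Counterstain with markers that distinguish the classes, and count labeled cell bodies in each. Remove a class only if it lacks the reporter.
5. Find the unwanted remainder, U = L − T, counting dim cells as labeled. If U is empty and the target is still visible, trace it.
6. Otherwise, the image contains the axons of both T and U. Account for U using its known single-cell anatomy, and tentatively give the remaining branches to T.

Where axons overlap, that last subtraction cannot establish whose ending you see, and the distance traveled depends on that ending. Whenever U is not empty, therefore, trace the target again with an independent, narrower line, and report only the directions and segment spans it confirms.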